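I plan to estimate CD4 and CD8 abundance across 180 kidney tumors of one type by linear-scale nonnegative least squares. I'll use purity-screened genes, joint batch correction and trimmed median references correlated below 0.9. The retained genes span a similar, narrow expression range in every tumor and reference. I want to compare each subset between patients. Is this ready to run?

You have two related profiles sharing out one signal, an arrangement in which an undeserved gain for either becomes a loss for the other. In tumor deconvolution, this can happen when a few genes tower over the rest. Their squared residuals dominate the fit and shunt signal between CD4 and CD8, creating an inverse relationship that looks biological. Trimming references offers no protection when the extremes occur only in tumors.

That distortion requires extreme values, however, and your retained genes stay within a narrow range in every tumor as well as in the references. Repeatedly removing each tumor's highest gene would merely discard ordinary, informative markers. Run the fit with your present list, and compare each subset across patients as the relative abundance that it is.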